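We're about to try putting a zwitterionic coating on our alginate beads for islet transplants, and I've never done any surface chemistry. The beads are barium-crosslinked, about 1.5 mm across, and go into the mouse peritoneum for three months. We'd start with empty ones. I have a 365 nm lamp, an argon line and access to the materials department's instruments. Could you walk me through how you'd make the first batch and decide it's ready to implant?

I'd use a dip coat, since UV grafting under argon would stress islets later. Buy a phosphorylcholine copolymer with a minority of amine groups, which bind alginate, and have some fluorescently labelled.

Working aseptically, rock washed beads in ten volumes of filtered polymer, starting at 1 mg/mL in HEPES saline with 2 mM calcium, for ten minutes. Wash five times, avoiding phosphate. Keep uncoated controls.

Implant when confocal shows a continuous rim surviving two weeks in serum at 37 °C, fibrinogen binding is no higher than on controls, and beads are intact, sterile and low in endotoxin. Check by wet optical profilometry that they're no rougher than controls, since a rough coat may worsen fibrosis however well it wets. Pilot for two weeks in C57BL/6 mice, because exposed amines provoke overgrowth.

If the coat sheds or fouls, make the beads from sulfobetaine-modified alginate instead.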